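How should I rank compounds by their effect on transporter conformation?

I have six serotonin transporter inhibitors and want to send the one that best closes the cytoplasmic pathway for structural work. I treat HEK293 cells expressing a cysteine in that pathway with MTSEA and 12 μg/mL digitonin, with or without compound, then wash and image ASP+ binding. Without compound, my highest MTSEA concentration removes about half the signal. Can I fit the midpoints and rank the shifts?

Hold off on ranking until you know why half the signal remains. Inhibition is the fraction modified multiplied by the effect of modification, and your digitonin may leave many transporters unreached. MTSEA is called permeant, but even millimolar amounts can fail to modify a cytoplasmic cysteine in intact cells. Your midpoints could therefore reflect reagent entry as well as conformation.

First, without compounds, run five-minute exposures to 1 μM through 5 mM MTSEA at digitonin doses from zero to above 25 μg/mL. Normalize each curve to cells given that digitonin dose alone. Measure only plasma membrane fluorescence, subtracting what remains with 10 μM fluoxetine. Adopt the lowest dose that gives maximal inhibition and preserves binding, then confirm that the parent lacking the cysteine reacts much more slowly.

Now add each compound during modification only, and wash into a common buffer. Include compound-only wells to check washout. Calculate k = ln(2)/(t × IC50), using seconds and molar units. At saturating compound concentrations, the greatest slowing suggests the most closed pathway.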